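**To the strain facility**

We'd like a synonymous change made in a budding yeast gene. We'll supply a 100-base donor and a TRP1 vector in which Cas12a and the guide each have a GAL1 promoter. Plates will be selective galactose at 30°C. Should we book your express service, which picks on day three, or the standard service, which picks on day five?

**Reply**

A picking date selects for growth rate, and your procedure taxes the very cells in which it works. In that position, cells that avoid the treatment pull ahead, however innocent the final change. Human cultures edited using the delivery reagent polyethylenimine can lose edited cells over time, probably because those cells took up the most toxic material and fell behind.

Your cells are slowed by nuclease expression and repair. The two promoters can also recombine, which probably strips out editing machinery while leaving TRP1. Those colonies would be ready first, so express picking would favour failures and might persuade you that the donor was faulty.

Book the standard service, and write "small colonies" on the form, since waiting achieves nothing if we still take the biggest. With two GAL1 promoters, large colonies are edited less often even for a silent change, a pattern not seen with just one. We'll plate sparsely, take eight to twelve small, isolated colonies, screen for your change using primers outside the donor arms, and sequence the clean positives.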